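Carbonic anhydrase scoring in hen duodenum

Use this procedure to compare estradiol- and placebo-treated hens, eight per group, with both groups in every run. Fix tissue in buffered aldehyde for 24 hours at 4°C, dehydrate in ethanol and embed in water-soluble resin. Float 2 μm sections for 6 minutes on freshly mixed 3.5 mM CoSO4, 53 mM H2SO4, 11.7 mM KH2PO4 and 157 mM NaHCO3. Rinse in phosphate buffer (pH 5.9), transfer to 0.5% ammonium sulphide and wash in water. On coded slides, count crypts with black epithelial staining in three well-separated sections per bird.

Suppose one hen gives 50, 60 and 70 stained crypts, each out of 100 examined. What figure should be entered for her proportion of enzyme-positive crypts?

Let's follow a carbonic anhydrase molecule in a crypt cell. It spends a day in cold aldehyde, which cross-links it in place, and then passes through ethanol into resin. Is it still working? Some molecules will be inactivated, but this is a robust, very fast enzyme, and cold fixation with a hydrophilic resin preserves useful activity. Losses would have to push whole crypts below visibility to change our count. Very weak crypts might be missed, but clear staining in every section argues against wholesale loss, and both groups receive the same processing.

Now our molecule floats for six minutes at the surface of fresh medium. The sulphuric acid sounds harsh, but the excess bicarbonate has already neutralised it. Carbon dioxide escapes into the air, the enzyme speeds its replacement from bicarbonate, and protons are consumed. The local pH rises and a cobalt deposit forms around the enzyme. The rinse removes soluble cobalt, and sulphide turns the deposit black. By then the enzyme's work is finished, so its survival no longer matters.

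Could we get black without the enzyme? Cobalt can bind to tissue, and the uncatalysed reaction eventually gives precipitate too. To mislead us, though, that background would have to blacken the epithelium of many crypts while sparing their neighbours. With thin sections, fresh medium, a short float and a mildly acidic rinse, we expect little more than faint background or scattered grains. A parallel section with about 10 µM acetazolamide is the usual confirmation, but nothing here suggests that we should subtract anything.

So we add 50, 60 and 70 to get 180 stained crypts out of 300 examined. We enter 0.60, or 60%, as this hen's proportion of enzyme-positive crypts, and she contributes one of the eight values in her group.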